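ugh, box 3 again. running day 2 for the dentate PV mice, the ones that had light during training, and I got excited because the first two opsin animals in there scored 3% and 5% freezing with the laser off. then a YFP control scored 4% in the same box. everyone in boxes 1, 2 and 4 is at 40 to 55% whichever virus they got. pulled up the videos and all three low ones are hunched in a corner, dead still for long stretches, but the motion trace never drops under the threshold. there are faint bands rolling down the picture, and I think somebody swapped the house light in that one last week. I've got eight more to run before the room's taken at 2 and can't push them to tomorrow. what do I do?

Keep running, with each mouse in the box it was trained in, and score box 3 from the videos afterward. The bands are almost certainly the new light flickering against the camera shutter, which the software counts as movement. Your three low mice look to be freezing, and their data should be recoverable.

1. Leave the bulb alone today. If it was swapped last week, they trained under it, so changing it or moving them to another box changes the context.

2. Start the mice due in boxes 1, 2 and 4 now, and confirm that box 3 is saving raw video.

3. If you have five spare minutes, record box 3 empty. Motion above threshold with no mouse confirms an artifact, and if it disappears with the house light briefly off, you have the source. Keep that clip.

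4. If that camera has its own settings, note them, then try anti-flicker mode or an exposure of 1/100 s for 50 Hz mains or 1/120 s for 60 Hz. If the bands don't clear immediately, restore the settings and run. Don't just raise the threshold, since that can count small movements as freezing.

5. After 2, have someone blind to virus hand score every box 3 video, by stopwatch or by judging freezing every 5 seconds. Include several from the other boxes to check agreement with the software. For the final figure, it's cleanest to score everyone the same way.

Check yesterday's box 3 training videos too, along with anything else run there since the swap. Once the cohort has finished all its tests, fit a light matching the other boxes and recalibrate. Leave a note for whoever has the room at 2.

Don't count the 3% and 5% as an opsin effect. So far the good boxes show no obvious group difference, but wait for the full rescored set.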